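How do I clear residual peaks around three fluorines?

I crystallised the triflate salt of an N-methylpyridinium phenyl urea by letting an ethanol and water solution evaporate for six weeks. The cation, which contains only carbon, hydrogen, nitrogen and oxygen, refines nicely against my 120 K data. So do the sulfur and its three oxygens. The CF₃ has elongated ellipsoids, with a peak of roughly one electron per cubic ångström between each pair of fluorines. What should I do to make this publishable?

Most people would start with a two-position rotational disorder model, and that is correct here.

Long growth in aqueous ethanol deserves extra thought when CF₃ is attached to an aromatic ring, particularly para to NH in a basic salt. Such a group can turn into a carboxylic acid, so one would check for a planar carboxyl and take a mass spectrum of the liquor. Your only CF₃ belongs to triflate, however. It is bonded to sulfur, is very resistant to hydrolysis and is frequently disordered.

In SHELXL, put the existing fluorines in PART 1 with occupancy 21.0. Assign the three peaks as fluorines in PART 2 with occupancy −21.0, then close with PART 0. Start the second free variable at about 0.7. Apply one SADI instruction to all six C–F bonds and another to the F···F distances within each part.

Refine the split atoms isotropically at first, then anisotropically with SIMU and RIGU. Once the ellipsoids look reasonable and the peaks have gone, report the occupancies and restraints in your CIF.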